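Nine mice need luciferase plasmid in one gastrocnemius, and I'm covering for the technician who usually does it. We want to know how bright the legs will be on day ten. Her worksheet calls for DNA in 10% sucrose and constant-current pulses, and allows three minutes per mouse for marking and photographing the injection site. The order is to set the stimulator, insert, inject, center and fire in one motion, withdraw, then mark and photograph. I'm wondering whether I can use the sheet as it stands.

Those three minutes catch my eye, so I should work out where they fall. A pause is expensive when DNA in sucrose is sitting in mouse muscle that hasn't yet been pulsed. The drop in local conductance fades quickly, and at constant current even a minute's wait leaves about half the expression. If I had to photograph the site between injecting and firing, I would rearrange the sheet.

But the camera comes out after the needle is withdrawn. The stimulator is set before insertion, and the pulses follow the injection directly. By the time I'm marking the skin, the field has already been applied to a fresh bolus. It makes no difference whether the loss from waiting comes from recovering conductance or from DNA dispersing or degrading ahead of the pulses, because this order leaves no wait in which any of them could act.

I'll use her worksheet unchanged for all nine mice, take the usual three minutes over the photographs, and image on day ten.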